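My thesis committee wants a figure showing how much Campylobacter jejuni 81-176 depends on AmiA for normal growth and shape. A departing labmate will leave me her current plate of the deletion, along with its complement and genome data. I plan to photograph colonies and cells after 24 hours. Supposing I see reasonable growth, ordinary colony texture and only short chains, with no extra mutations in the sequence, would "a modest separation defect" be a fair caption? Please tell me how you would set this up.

Ask her, before she leaves, how often that culture has been restreaked and where her earliest stock is. What you describe is how this mutant looks after passage. It begins very slow growing and tacky, with some extremely long chains, then improves and sheds the longest by five passages. Sequencing picks up no suppressor. That picture rests on uncounted observations of plates and micrographs, but it is enough to rule out writing "modest" from her current plate alone.

Grow the earliest stock, the current culture, wild type and the complement together on Mueller-Hinton agar at 38°C under 6% oxygen and 12% carbon dioxide. After 24 hours, compare colony size and texture. Take differential interference contrast images on 1% agar slabs, making sure to include aggregates.

Expect a truly early isolate to look much worse. Retention of that phenotype through freezing is untested, so if her stock looks mild too, try remaking the deletion and image it promptly. Write the caption from the least-passaged material, and show her current culture in the next panel with both passage histories stated.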